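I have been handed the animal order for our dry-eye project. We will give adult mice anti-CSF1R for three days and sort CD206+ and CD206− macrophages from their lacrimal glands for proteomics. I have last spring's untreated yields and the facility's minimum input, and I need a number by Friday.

I cannot use one depletion factor, because even subsets that both need CSF1R to develop can respond differently to brief blockade. In submandibular glands, CD11c+ cells drop sharply, while labs get conflicting CD206+ results for untested reasons. That promises me nothing about lacrimal tissue. I will pencil in 90% loss for both, then get absolute subset counts and sections from a few treated and isotype mice. For each subset, I will divide required cells times a safety factor by treated yield and round up. Whichever needs more mice determines my final order.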